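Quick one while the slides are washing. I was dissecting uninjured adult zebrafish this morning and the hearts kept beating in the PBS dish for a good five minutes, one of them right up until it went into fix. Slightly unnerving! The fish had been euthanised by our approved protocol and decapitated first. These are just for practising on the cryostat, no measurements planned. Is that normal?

Yes, that's completely normal. The heartbeat comes from pacemaker cells at the junction of the sinus venosus and atrium, so it needs no input from the brain. A zebrafish heart is also small enough to get by on diffused oxygen, and can keep going for hours in a suitable buffer. It doesn't mean that your euthanasia failed, and an isolated heart can't feel anything.

Those few minutes are actually useful, because the beating pumps out blood that would otherwise autofluoresce. These hearts will be fine for the cryostat, and a few things will help you get good sections:

- Fix in 4% PFA for one to two hours at room temperature or overnight at 4°C, then wash in PBS.
- Leave them in 30% sucrose at 4°C until they sink, usually overnight, to limit ice damage.
- Blot off excess sucrose and orient them in OCT with the apex and bulbus in the same plane, which gives a good long axis view.
- Start at 10 µm and about −20°C, collecting on charged slides. Go slightly warmer if sections shatter, or colder if they bunch up.

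When you collect hearts for measurements, a brief dip in PBS with about 100 mM KCl before fixing will stop them and make chamber shape more consistent.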